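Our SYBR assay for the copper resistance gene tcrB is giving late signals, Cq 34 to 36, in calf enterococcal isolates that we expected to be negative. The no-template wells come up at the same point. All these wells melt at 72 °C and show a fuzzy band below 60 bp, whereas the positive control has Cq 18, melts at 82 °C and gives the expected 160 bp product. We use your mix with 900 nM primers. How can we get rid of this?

This is primer dimer, given the small product, low melting point and matching no-template signal. The isolates can be scored as tcrB negative, provided their DNA amplifies with a control target such as 16S.

Reduce each primer to 300 nM, or compare 200, 300 and 400 nM and choose the lowest that keeps the positive control near Cq 18. Set up on ice and run promptly. If dimer persists, raise the annealing temperature by 2 to 3 °C.

You can also read fluorescence in a short step at about 77 °C after extension, which hides the dimer while retaining the true signal. Failing that, redesign the primers to avoid complementary 3′ ends. Either way, require the 82 °C peak for a positive call.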